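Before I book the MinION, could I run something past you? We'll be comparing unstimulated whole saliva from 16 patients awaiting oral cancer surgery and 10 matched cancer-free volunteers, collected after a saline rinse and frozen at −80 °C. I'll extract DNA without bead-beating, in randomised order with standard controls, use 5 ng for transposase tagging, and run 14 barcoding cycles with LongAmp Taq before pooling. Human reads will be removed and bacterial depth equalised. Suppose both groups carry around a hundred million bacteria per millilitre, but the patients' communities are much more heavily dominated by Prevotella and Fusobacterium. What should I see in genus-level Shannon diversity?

You should see lower genus-level Shannon diversity in the patients. Shannon reflects both how many genera are present and how evenly the reads are shared among them, so when two genera take a much larger share, it falls even if nothing disappears. As a rough illustration, suppose Prevotella and Fusobacterium together rise from 25% to 60%, split equally, with the remainder spread evenly over 15 other genera. The index would drop from about 2.8 to 2.2 using natural logs. Your actual gap will depend on how even the volunteers' communities are, and individuals may overlap.

With only 5 ng going in and a PCR step, I do wonder whether reagent or handling DNA could add false genera and blur that. But a hundred million bacteria per millilitre, at a few femtograms per genome, is roughly a few hundred nanograms of bacterial DNA per millilitre before extraction losses. Reagent background is typically in the picogram range or below, so it starts out thousands of times less abundant. Taking 5 ng of the extract preserves that ratio, and even if 90% is human, you still have roughly a hundred thousand bacterial genomes going into tagging. The 14 cycles amplify sample and background together, so they won't let the contaminants catch up.

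Could it affect one group more? The bacterial loads are similar and extraction order is randomised, so there is no good reason it should. A few stray genera at tiny fractions contribute almost nothing to Shannon anyway, and your standard controls would reveal a gross contamination event.

I'd go ahead and book the MinION. Calculate Shannon for each person at the equalised bacterial depth, compare the 16 patients with the 10 volunteers, and expect the patients' values to sit lower, mainly through reduced evenness.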